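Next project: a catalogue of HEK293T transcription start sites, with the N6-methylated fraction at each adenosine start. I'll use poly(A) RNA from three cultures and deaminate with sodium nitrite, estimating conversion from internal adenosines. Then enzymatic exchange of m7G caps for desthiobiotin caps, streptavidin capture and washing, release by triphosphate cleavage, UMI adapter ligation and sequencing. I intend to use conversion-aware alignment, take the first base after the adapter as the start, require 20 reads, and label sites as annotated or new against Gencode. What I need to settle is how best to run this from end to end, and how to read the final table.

My first question is how broken ends compete with real caps. If nitrite cuts a 2,000-nucleotide message into pieces of roughly 100 to 200, I have 10 to 20 internal ends per cap. But recapping needs the diphosphate left by decapping, which breakage doesn't create. A fragment must instead survive washing, enter the eluate and carry a ligatable monophosphate. Allowing roughly 1% carryover, 10% of it ligatable, and 20% cap recovery gives 5 to 10% background, and phosphatase pretreatment should cut that much further. Even 5% on a gene with 10,000 reads averages only 0.25 reads per position, against a threshold of 20. Only hotspots in very abundant transcripts are plausible impostors.

Next I compare conversion with counting noise. At 99% conversion, an unmethylated start appears about 1% methylated, whereas 20 independent molecules give a standard error of about 11 percentage points at half methylation. Depth will usually matter more than residual chemistry.

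I would therefore run it as planned, starting with several micrograms of poly(A) RNA per culture. I'd protect guanosines with glyoxal, deaminate, deprotect and dephosphorylate, then decap with yDcpS and recap with vaccinia enzyme and desthiobiotin-GTP. After stringent washing, I'd release with RppH, ligate, reverse-transcribe and sequence. I'd align allowing A-to-G changes, collapse UMIs and require 20 unique molecules, taking each start's identity from the genome so that converted A isn't mistaken for a G start.

At adenosine starts, I'd report A/(A+G) as the N6-methylated fraction, with its interval and the internal conversion rate, preferring 50 or more molecules for comparisons. I'd read the table as genuine capped starts of polyadenylated RNA, including most reproducible new sites. Many of those will be alternative nucleotides within known promoters, so I'd list distance to the nearest Gencode start and flag isolated, minor sites inside very abundant transcripts.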